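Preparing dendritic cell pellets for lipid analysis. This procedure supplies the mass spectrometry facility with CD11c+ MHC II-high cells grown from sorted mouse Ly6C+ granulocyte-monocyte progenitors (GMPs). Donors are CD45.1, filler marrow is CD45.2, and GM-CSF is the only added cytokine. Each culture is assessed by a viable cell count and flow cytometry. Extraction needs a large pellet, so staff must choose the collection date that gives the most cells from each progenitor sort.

A hasty harvest at the customary days 6–9 would give a tiny pellet and suggest that these progenitors hardly make dendritic cells. That window suits monocyte-dendritic cell progenitors, whose output peaks by about day 7. Output from GMPs, including Ly6C+ GMPs, peaks after the second week.

1. Reserve three weeks of incubator time. This decision matters most, because the lag appears intrinsic to the cells. A couple of extra days will not cover it, and heavier seeding will not remove it.
2. Seed 500–1,000 progenitors with 50,000 filler cells per well in 24- or 48-well plates. Include spare wells so that counting does not consume the preparation.
3. Replace half the medium with fresh GM-CSF medium every three to four days to sustain the long culture. Keep going if dendritic cells are scarce at one week, as this is expected.
4. On the first run, count spare wells on days 7, 14, 17 and 21. The published timing comes from one laboratory using conditioned medium, so ours may differ.
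5. Calculate yield as live cells × donor fraction × dendritic cell fraction among donor cells. Choose the day with the highest number, since a percentage can climb while cells are being lost. Until counts are available, plan on days 16–21.
6. Collect floating and loosely attached cells by gentle pipetting alone. This leaves behind adherent macrophages, whose lipids would contaminate the sample.
7. Sort live CD45.1+ CD11c+ MHC II-high cells. The gate removes filler progeny, macrophage-like cells and MHC II-intermediate precursors.
8. Stain an aliquot for CD32b, after checking that the CD16/32 blocking antibody does not mask it. Most sorted cells should be positive. Precursors and older dendritic cells of other origin also carry CD32b, so it cannot replace the sorting gates.

Establish the timing afresh for human cells, FLT3 ligand cultures or added IL-4.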